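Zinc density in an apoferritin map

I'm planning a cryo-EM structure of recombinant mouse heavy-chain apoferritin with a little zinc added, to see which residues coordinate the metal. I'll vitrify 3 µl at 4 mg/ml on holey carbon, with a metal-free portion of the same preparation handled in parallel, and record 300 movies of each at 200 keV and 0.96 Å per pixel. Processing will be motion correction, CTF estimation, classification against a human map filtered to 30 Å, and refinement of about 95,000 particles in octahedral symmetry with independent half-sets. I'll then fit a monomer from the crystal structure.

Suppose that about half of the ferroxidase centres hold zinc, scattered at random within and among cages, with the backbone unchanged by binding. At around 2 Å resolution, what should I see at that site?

My first question is what octahedral averaging does to a half-filled site. It merges all 24 subunits, so I lose which ones held zinc in any given cage. To mislead me about the ligands, though, binding would have to produce substantially different subunit structures or a meaningful asymmetric arrangement. With random occupancy and an unchanged backbone, alignment is driven by the shell, and the average fairly represents the site.

I also wonder whether half a zinc will be visible. Its advantage over light atoms is smaller with electrons than with X-rays, but 95,000 particles supply about 2.3 million sites, and at 2 Å that should be ample. Radiation damage may weaken the glutamate carboxylates, although dose weighting and the parallel control should keep them interpretable.

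I expect a discrete peak at the same position in every subunit, at roughly half the strength of a fully occupied site and absent from the metal-free map. It should lie about 2.0 to 2.2 Å from the coordinating atoms of Glu27, Glu62 and His65, in conventional numbering, possibly with a weaker second peak near Glu107. Side chains that move on binding may look broadened or split. I can assign the ligands from this, treating peak height as only a rough guide to occupancy.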